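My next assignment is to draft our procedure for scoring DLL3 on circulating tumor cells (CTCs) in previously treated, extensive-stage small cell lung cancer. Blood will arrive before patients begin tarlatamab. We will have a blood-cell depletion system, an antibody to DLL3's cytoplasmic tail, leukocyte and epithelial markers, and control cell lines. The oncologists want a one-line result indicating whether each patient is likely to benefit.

Above all, I must require an extracellular DLL3 stain whenever CTCs are plentiful and tail-negative. Tarlatamab binds outside the cell, and our antibody reports only its own site inside. A tumor can respond with exactly that negative picture, even when the controls are perfect, so a bare "DLL3 absent" would mislead.

Why would such a tumor respond? Its CTCs can lack a normal tail splice variant, and my best guess is that the altered tail escapes our antibody while the outer domain remains available to the drug. I rank that above the chance that the sampled cells have little DLL3 while the deposits have enough.

These are the steps I'll write down.

1. Deplete blood cells from 10–20 mL of pretreatment blood, setting cells aside for RNA and restaining.
2. Fix the cells for staining in 0.5% paraformaldehyde for 10 minutes. Apply the tail antibody at 0.375 μg/mL, titrated for our reagent, with the other markers.
3. Count as CTCs all cells without leukocyte markers that carry DLL3, epithelial markers or both. Requiring epithelial staining would discard most DLL3-positive CTCs.
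4. Divide DLL3-positive CTCs by total CTCs, and call less than 25% low. That cutoff belongs to one tail antibody, so confirm that it suits ours.
5. For abundant negative CTCs, stain split aliquots with the tail antibody and a validated extracellular antibody, beside positive and negative lines.
6. If only the extracellular aliquot stains, sequence the transcript's tail-encoding region. Try an antibody matched to the drug's site first, and revalidate the cutoff.
7. If neither stains and treatment hangs on the answer, consider tissue, because DLL3 varies within tumors.

A high score will be reported as predicting response or stable disease. A low one will be called unfavorable, as around three quarters of those patients progress. For negative cells, my one line will be: "DLL3 cytoplasmic epitope not detected; do not withhold tarlatamab on this result alone."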